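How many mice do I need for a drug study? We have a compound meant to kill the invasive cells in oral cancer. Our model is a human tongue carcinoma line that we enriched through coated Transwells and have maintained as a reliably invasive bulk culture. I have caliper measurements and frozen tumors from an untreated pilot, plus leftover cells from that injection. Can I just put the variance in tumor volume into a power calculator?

First find out whether those tumors contain the cells your compound targets. Bulk cultures can test as invasive for months with a large parental-like fraction, and that fraction can form almost the entire tumor. A useful drug could then look inactive however many mice you use.

Look for a DNA-content peak that distinguishes the enriched cells from their parent. Its DNA index is its G1 position divided by that of diploid human lymphocytes. Sort the peaks and find a copy-number difference too, since ploidy alone can mislead about ancestry.

Then run DAPI-stained nuclei from the leftover cells and every pilot tumor. After removing doublets and mouse nuclei, compare the enriched population's percentage before and after growth.

If it remains well represented, use your pilot variance, and repeat the composition measurement on the new inoculum and all lesions in both arms. If it is scarce, purify or clone it, confirm that it invades, and run a fresh pilot for your calculation. Evidence on how often such takeover happens is thin, so let your own tumors decide.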